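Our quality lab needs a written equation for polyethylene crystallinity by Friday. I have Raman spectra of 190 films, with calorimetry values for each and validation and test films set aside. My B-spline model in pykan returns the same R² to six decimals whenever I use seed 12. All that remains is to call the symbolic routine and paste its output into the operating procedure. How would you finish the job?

Those six decimals vouch only for the network. The symbolic routine can produce a sound equation or a worthless one from that same seed.

Try about ten seeds, and rerun at least three about six times, including the weakest and the one you will use. Keep every printout. On validation films, compute fidelity, 1 − Σ(e − n)²/Σ(n − mean(n))², from equation outputs e and network outputs n. Pick a faithful equation that also matches calorimetry, then test it and document the failures.

Alternatively, retrain with Chebyshev edges, so the model itself is your equation.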